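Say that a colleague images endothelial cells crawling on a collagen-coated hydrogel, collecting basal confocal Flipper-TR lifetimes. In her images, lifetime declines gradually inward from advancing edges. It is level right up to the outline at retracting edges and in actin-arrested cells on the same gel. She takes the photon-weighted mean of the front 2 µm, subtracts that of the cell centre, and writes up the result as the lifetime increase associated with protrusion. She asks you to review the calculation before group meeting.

Her calculation is sound. An edge-minus-centre value becomes misleading when the edge reads high whether or not it is advancing. That happens in basal images of cells on coated glass, where a rim 1–2 µm wide persists during retraction and after actin arrest, and gets counted as though protrusion had produced it.

Her own images settle the matter for this preparation. The retracting edges and the arrested cells are flat all the way to the boundary, so there is no such rim to separate out. The front pixels are the top of the gradual rise she wants to measure, and trimming them would only discard useful signal.

Her averaging is also correct. Each region's value is Σ(nτ)/Σn, in which every pixel's mean arrival time τ counts in proportion to its photon number n. Subtracting centre from front then gives one difference for each cell. She should keep her regions as drawn, summarize those differences across cells, and present them as the protrusion-associated increase in lifetime.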